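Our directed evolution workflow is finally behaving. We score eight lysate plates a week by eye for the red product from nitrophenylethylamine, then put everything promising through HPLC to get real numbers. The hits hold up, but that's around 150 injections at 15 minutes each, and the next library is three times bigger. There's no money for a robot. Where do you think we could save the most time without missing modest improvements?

I'd shorten the HPLC method and make the color quantitative so fewer variants need injecting. At three times the size, you face about 112 hours of injections, and a 3 to 4 minute method would cut that to 30 or less without discarding any candidates. For conversion, you only need to resolve product and substrate from the background. Try a 50 mm C18 column with a guard and a steep gradient, or run isocratically to avoid re-equilibration. Save chiral analysis for the finalists.

Modest gains are easiest to miss by eye. To put numbers on the color, seal clear plates with clear adhesive PCR film and shake them upside down during the reaction. The red precipitate collects on the adhesive as a transparent, measurable layer. At each time point, read upright through that same film at 440 nm, averaging nine positions per well, then invert again. Calibrate 200 µL reactions with 0.1 to 1 mM pyruvate reacted to completion, and keep the parent low in that range. Include six parent wells and two empty-vector wells per plate, and rank against that plate's parent median.

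Lysate may affect how the solid sticks, so before trusting a cutoff, run one whole plate through the fast HPLC method. If color tracks conversion, send on everything above the parent's usual scatter, plus a few near misses to check what you're losing. If it doesn't, use color only to remove clearly poor variants, for which a flatbed scanner will do. I'd avoid pooling, because a 30% improvement shrinks to about 8% in a pool of four.

Prepare the HPLC samples in plates. After the last reading, quench with acetonitrile using a multichannel pipette, spin, transfer and inject from a sealed plate if your autosampler allows it.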